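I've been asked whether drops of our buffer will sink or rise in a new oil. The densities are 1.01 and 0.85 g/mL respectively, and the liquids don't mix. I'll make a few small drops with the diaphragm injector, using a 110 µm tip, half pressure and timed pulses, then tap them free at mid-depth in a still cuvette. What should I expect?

I notice that I'm using a modest drive that must build past a threshold on each shot. Such drives can deliver unevenly, probably because they cross it slowly. On this injector, lower pressure needs longer pulses and roughly doubles the smallest repeatable drop, compared with about 25 nL at full pressure and 10 ms or less. My drops may well be large or irregular.

But that could mislead me only if the answer depended on volume. Weight and buoyancy both scale with volume, so size changes how fast a drop moves and leaves its direction alone.

I expect every freed drop to sink, since the buffer is denser. I'll leave the injector at half pressure, make a handful of drops, and record which way they go.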